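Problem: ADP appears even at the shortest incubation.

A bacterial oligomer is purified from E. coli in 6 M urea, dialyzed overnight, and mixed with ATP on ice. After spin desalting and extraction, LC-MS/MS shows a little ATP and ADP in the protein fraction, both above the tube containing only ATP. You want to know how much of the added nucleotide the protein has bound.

Both nucleotides may have come from E. coli, because denaturation and dialysis do not guarantee their removal. An ATP-only tube cannot show this.

Process the same protein batch without ever adding ATP, and include a buffer blank. For each nucleotide, calculate the baseline as (moles in untreated protein − moles in buffer)/moles of recovered monomer. Subtract this from the blank-corrected occupancy of the ATP-treated sample, and accept only gains larger than replicate uncertainty. Do not call ADP a product merely because it is present. Retention is sparsely documented and probably slight, so check each preparation.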